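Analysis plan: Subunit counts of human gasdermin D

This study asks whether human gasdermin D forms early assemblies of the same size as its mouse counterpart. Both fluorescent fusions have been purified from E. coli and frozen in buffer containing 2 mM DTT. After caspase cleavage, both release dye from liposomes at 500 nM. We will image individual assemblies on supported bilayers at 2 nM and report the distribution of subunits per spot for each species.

The buffer will be settled before any sizes are compared. At 2 nM, mouse gasdermin D can lose much of its stable membrane association in 1 mM DTT, TCEP or 2-mercaptoethanol. Dye release at 500 nM does not exclude this problem, and unequal sensitivity could be mistaken for a species difference in assembly. Reports from other laboratories are mixed, and the effect may not extend to human protein, so we will check both.

1. We will prepare neutral HEPES-buffered saline without reductant. Carryover equals stock reductant concentration divided by dilution factor, summed over gasdermin and caspase. A 200-fold dilution of our protein alone leaves 10 µM DTT. Because no safe dose is established, we will exchange the stock buffers. No oxidant will be added.

2. We will test for S-acylation, which bacterial expression does not rule out. Free thiols will be blocked with N-ethylmaleimide, thioesters cleaved with hydroxylamine, and exposed thiols captured for immunoblotting. Controls will include samples without hydroxylamine, mouse C192A and the equivalent human C191A. Naming any fatty acid will require mass spectrometry.

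3. Cleaved protein at 2 nM will spend one hour with phosphatidylcholine liposomes containing 1 mol% PI(4,5)P2 before bilayer formation. Crowded samples will be diluted only after incubation, since concentration affects size.

4. The first endpoint will be spots per area multiplied by that dilution factor. Each species will have an uncleaved control and a 1 mM DTT arm, both expected to be sparser for mouse protein. These counts will determine the buffer, and any unavoidable reductant will be titrated.

5. Brightness will then be fitted with Gaussians at integer multiples of the monomeric fluorophore's brightness, with correction for nonfluorescent tags. We expect mostly dimers and trimers for mouse protein.

Density and size will be reported separately, because protein that fails to insert can wash away without appearing as monomers. Normal density will not be taken as proof of functional pores.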